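A standard antibody panel is meant to isolate type 2 dendritic cells from cultured mouse marrow. It also captures precursors with the same surface markers, making the harvest seem better at taking up antigen than the dendritic cells are. When two things share a label, separating them takes an independent identifier.

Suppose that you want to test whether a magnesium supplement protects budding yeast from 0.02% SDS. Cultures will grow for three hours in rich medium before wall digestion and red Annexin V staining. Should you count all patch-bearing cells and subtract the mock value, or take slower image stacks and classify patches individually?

Wounds also share their label. Bud scars expose phosphatidylserine in untreated cells and, like the precursors, enlarge the total. Subtraction fails if treatment shifts the proportion of mothers or wounds cells that already stain, so altered growth could resemble protection. Classify the patches.

1. Stain with Annexin V for 20 minutes, then Calcofluor white, and collect whole-cell stacks.
2. Reject patches on chitin rings, which are scars. Accept those on chitin spots, which form at wounds.
3. Compare percentages of cells with a patch outside scars.
4. Confirm SDS wounding by 15-minute DAPI uptake in undigested cells with and without 20 mM EGTA, including SDS-free controls. Calcium-dependent repair otherwise appears to conceal most wounds.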